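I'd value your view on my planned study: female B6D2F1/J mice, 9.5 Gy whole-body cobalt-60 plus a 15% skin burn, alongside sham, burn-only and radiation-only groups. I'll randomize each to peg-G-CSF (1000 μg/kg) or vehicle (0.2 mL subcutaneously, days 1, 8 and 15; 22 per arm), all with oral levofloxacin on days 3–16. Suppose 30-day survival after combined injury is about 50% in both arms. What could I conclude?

If equal survival turned out to be misleading despite well-behaved controls, I would first look at what both arms share. Handling could harm irradiated mice, while injected fluid could help burned ones, and you have no uninjected arm to reveal either. However, 0.2 mL is roughly 10 mL/kg, given only three times a week apart, which is minor beside the burn and two weeks of antibiotic dosing. Both arms receive it, so to hide a benefit it would have to interact strongly with the drug or push survival towards a floor or ceiling. The first is unlikely, and 50% survival excludes the second.

Next I would ask whether active drug reached the mice. A benefit in your radiation-only group would validate the preparation and schedule, although it couldn't show that absorption is the same after a burn. Still, 1000 μg/kg of a long-acting drug is generous, and exposure would have to fall substantially. That seems unlikely if you inject into intact skin.

The likeliest route to a wrong answer is reading the tie as equivalence. With 11 of 22 surviving in each arm, the 95% interval for the difference is roughly 28 percentage points either way. A worthwhile gain of 15–20 points could easily be missed.

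You could conclude that this peg-G-CSF regimen, added to levofloxacin, gave no detectable improvement in 30-day survival after this combined injury in female B6D2F1/J mice. That is a valid result which argues against a large benefit while leaving a moderate one open. If the radiation-only mice benefit, it suggests that the burn reduces efficacy, though that claim needs a direct treatment-by-injury comparison. If they don't, you cannot attribute the lack of effect to the burn. I see no need to change the injection scheme.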